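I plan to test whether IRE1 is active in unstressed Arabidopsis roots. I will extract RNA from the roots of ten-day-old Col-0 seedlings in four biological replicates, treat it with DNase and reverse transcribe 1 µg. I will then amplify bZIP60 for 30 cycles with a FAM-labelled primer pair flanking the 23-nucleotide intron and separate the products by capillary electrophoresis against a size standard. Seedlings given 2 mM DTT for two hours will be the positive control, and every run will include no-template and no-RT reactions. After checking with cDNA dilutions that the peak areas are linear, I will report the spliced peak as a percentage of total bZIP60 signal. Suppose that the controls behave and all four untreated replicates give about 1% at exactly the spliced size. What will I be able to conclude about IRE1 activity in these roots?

A 1% peak should be well within your assay's reach. A microgram of root RNA plausibly contains a million or so bZIP60 transcripts, so even a tenth of the cDNA could supply hundreds of short templates. Chance sampling is therefore unlikely to explain four matching replicates. Preferential amplification of the shorter product could shift the percentage, with a 2% advantage per cycle nearly doubling it over 30 cycles, but cannot create it. Clean blanks argue against amplicon carryover, and genomic DNA would give the unspliced size.

The difficulty is that the other 99% is a large supply of almost identical template. IRE1 cuts bZIP60 in two hairpin loops that share a short sequence, so the cleavage sites lie in direct repeats 23 nucleotides apart. A reverse transcriptase that pauses in this folded region and resumes at the other repeat would delete exactly 23 nucleotides. It could even recreate the true splice junction, so sequencing would not necessarily distinguish the two. Slippage during PCR could do likewise.

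I don't know how often that happens with your enzymes, but it would need to affect only about one copy in a hundred. Such a background would be negligible beside strong DTT-induced splicing and could still account for your entire untreated signal. It would also be reproducible, scale with cDNA dilution and disappear from the no-RT and no-template reactions. All your controls could therefore behave whether the peak came from IRE1 or from copying.

Real basal splicing is entirely plausible, since growing roots secrete a great deal. However, a whole-root average cannot distinguish weak activity everywhere from strong activity in a few percent of cells. Harvesting is a smaller concern if you freeze the roots promptly.

As planned, you can conclude that untreated roots yield about 1% spliced-size product, which is compatible with basal IRE1 activity but does not establish it. I would run roots of an ire1a ire1b double mutant alongside Col-0, using alleles that abolish DTT-induced splicing. If the peak disappears or falls substantially, you can confidently attribute the difference to IRE1 under your growth conditions. If it stays near 1%, it is most likely assay background, and any real basal splicing lies below what you can resolve.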